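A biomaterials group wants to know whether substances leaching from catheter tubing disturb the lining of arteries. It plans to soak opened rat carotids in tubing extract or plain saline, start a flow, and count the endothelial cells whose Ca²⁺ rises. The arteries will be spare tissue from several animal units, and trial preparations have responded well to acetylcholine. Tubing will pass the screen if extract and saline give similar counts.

The right procedure follows from what must happen for a cell to be counted. It must be alive and loaded with dye, it must experience shear, and it must convert that shear into a Ca²⁺ signal. The conversion seems to involve release of the endothelium's own acetylcholine.

Roughly, then, the responding fraction under adequate shear is V × T, where V is the fraction able to show an acetylcholine response and T is the share of those with working flow transduction. Applied acetylcholine measures only V. Euthanasia with the pentobarbital product Pentoject can push T close to zero, through every wash, while V stays high. Both counts then approach zero, and harmful tubing passes. Six requirements follow.

1. Because T must survive euthanasia, obtain rats killed by rising CO₂ at the locally approved rate, with an approved confirmation that spares the neck, such as femoral bleeding.
2. Because Euthatal can leave T intact at an equal dose, "pentobarbital" is an inadequate record. Each unit must list its method and every drug, including barbiturate brand, maker, batch and excipients.
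3. Because only flow reveals T, qualify any barbiturate against CO₂ by flow testing in a few animals, and requalify after product changes. Support comes from just one laboratory, and other species and vessels remain untested.
4. Because peaks shrink by around a quarter without pyruvate, use fresh physiological saline containing 2 mM pyruvate and 5 mM glucose.
5. Because an agonist would bypass T, deliver 2–2.5 dyn/cm² without one. For shear τ, set Q = τwh²/(6η) in cm³/s, using channel width w and fluid gap h in cm and viscosity η in poise. Nearly all control cells should respond at 20-minute intervals.
6. Because V needs its own measurement, apply 100 nM acetylcholine separately and report both percentages. Two low control values suggest injury or poor loading. A low flow value alone points to perfusion or the euthanasia agent.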